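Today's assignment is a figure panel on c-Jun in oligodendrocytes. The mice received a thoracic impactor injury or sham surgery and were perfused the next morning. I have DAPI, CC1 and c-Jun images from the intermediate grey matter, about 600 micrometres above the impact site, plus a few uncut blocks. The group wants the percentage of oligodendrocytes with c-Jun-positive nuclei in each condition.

Most people would draw a CC1 mask and count the c-Jun nuclei inside it. Here that mask may include neurons, which can acquire CC1 signal in grey matter near a day-old contusion. Their c-Jun would raise the percentage even if oligodendrocytes did nothing. Sham cords would still look perfect, since the labelling depends on injury.

So I should cut the blocks and add SOX10 and NeuN. Only cells with both CC1 and nuclear SOX10 go into my oligodendrocyte denominator. NeuN exclusion alone is too weak because that stain can fade after trauma, so I will also flag big somata with big, pale nuclei. The problem is only sparsely documented, and counting CC1/NeuN double-positive cells in both groups will tell me its size here.

Then I can compare c-Jun per animal at matched levels, keeping neurons separate. White matter, where CC1 still works, gets its own panel. Until that is done, my legend must say that the grey matter cells are unidentified and possibly neuronal.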